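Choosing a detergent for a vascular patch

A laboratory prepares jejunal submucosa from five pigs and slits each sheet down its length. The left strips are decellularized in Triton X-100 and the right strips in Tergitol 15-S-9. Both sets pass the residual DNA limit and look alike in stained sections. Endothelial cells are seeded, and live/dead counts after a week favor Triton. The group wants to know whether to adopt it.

These counts cannot rank the detergents. Jejunal submucosa has smooth and wrinkled regions lying side by side, which a lengthwise cut can separate. Endothelial viability can be roughly forty points higher on smooth tissue, enough to reverse a ranking even when DNA, collagen and histology match. Repeat the experiment, separating the regions by eye and randomly dividing each between both detergents. Calculate the day-7 detergent difference within each region of each pig, then average across pigs. Evidence for the regional gap is limited, so measure yours by comparing regions given the same detergent.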